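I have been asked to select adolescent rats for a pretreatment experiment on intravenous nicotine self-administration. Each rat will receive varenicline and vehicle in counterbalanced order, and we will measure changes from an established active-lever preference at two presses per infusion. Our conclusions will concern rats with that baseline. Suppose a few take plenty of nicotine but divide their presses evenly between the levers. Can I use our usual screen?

Some adolescent rats like these discriminate once the requirement escalates. Dropping them would matter if I were comparing strains on eventual acquisition or estimating demand beyond early discriminators. But this test needs a preference already present at two presses, and our claims cover only such rats. Later discrimination would not supply that baseline.

Early screening is right here. I will enroll rats that, over their latest three consecutive sessions, average at least 2:1 active to inactive presses, with mean infusions above the saline mean's upper 95% confidence limit.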